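When a readout is too coarse to distinguish "within" from "beside", neighbours are scored as members.

In simulated membranes, calcium ions bound to lipids share a depth with ions still surrounded by water. A depth profile pools them, making models with very different binding look alike. Counting direct contacts separates the two populations.

In fluorescence images, a protein on the rim of a clathrin-coated pit can overlap a nearby caveola, another kind of membrane pit, and be assigned to it. Labelling both structures allows each to be scored. The physics differs, but the mistaken inference is the same.

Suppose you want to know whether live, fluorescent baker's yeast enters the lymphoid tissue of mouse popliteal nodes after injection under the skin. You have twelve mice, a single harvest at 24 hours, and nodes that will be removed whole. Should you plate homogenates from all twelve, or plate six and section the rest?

A homogenate is another coarse readout, and the parts line up as follows.

| Case | Target | Neighbour included |
|---|---|---|
| Simulation | Bound ions | Hydrated ions at the same depth |
| Image | Protein in caveolae | Protein on clathrin rims |
| Node | Yeast in lymphoid tissue | Yeast on the capsule or in attached vessels |

Any yeast in those outer sites would inflate the count, and you could mistake drainage for entry.

With bacteria given by airway, hundreds to a thousand colonies can arise almost entirely outside the lymphoid tissue. Yeast may behave similarly, but that needs checking, so split the animals. Keep the surrounding tissue on the imaging nodes, cut sections at several depths, and stain for B220 and CD3. Scan every section edge to edge, tallying yeast in attached tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Positive plates with interior yeast would support live entry, while positive plates with only peripheral yeast would demonstrate drainage alone.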